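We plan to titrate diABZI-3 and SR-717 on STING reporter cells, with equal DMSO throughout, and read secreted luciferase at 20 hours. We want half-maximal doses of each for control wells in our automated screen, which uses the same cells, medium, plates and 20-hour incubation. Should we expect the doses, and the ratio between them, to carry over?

Solvent effects are the usual worry, but your DMSO is matched. More interesting is that two unlike compounds share one setting, which can flatter whichever it suits. Certain fly mutants, for instance, seem unable to adjust transmitter release in low calcium, yet manage at physiological calcium.

Your shared setting is time. With an accumulating reporter, a slow agonist can keep gaining apparent potency after a fast one has settled, so their ratio depends on when you read. That may well happen in your wells. To mislead you, however, the ratio must be applied to another time or treated as a property of the molecules. Your screen also reads at 20 hours, so expect both doses to carry over within ordinary assay variation. Run the single endpoint and use its two EC50 values.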